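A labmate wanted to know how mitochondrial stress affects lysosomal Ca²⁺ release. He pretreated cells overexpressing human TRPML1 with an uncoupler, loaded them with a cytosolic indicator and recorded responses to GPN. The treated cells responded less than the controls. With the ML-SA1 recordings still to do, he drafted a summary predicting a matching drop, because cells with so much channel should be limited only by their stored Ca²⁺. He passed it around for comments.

The draft takes the usual route of scaling the agonist response to the store, which assumes that gating has stayed the same. Mitochondrial stress produces oxidants that persistently raise TRPML1 open probability. GPN bypasses the channel and roughly reports content, but the ML-SA1 peak depends on how far release outpaces clearance:

Release rate ∝ channel number × open probability × Ca²⁺ driving force.

The same extra opening that partly drains the store can therefore enlarge the peak. Overexpression does not guarantee that content is limiting. He should predict a larger ML-SA1 response and test it as follows.

1. Choose an ML-SA1 dose well short of saturation. Give it and GPN to separate sister coverslips in Ca²⁺-free solution containing 1 mM EGTA.
2. Subtract baselines and calculate treated peak over vehicle peak for each compound.
3. Interpret the pair. A GPN ratio under one with an agonist ratio over one suggests a sensitized, continuously leaking channel. Two low ratios suggest depletion, which could still conceal sensitization. A low agonist ratio alone points to inhibited or fewer channels.
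4. Patch whole endolysosomes so that the pipette sets the luminal contents. His overexpressing cells should have more basal current, whereas endogenous channels should show more agonist-evoked current.
5. Repeat with 5 mM N-acetylcysteine and, separately, with oxidant-insensitive zebrafish TRPML1.1. Each should remove most of the basal increase. These controls are established for currents, so he must check whether they carry over to imaging.
6. Examine lysosomal pH and acute uncoupler addition before attributing anything to proton transport.

The summary should describe the leak as an inference, since he has not measured luminal Ca²⁺ and GPN can also draw on the ER. It should also allow that a nearly empty store could erase the enhancement.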